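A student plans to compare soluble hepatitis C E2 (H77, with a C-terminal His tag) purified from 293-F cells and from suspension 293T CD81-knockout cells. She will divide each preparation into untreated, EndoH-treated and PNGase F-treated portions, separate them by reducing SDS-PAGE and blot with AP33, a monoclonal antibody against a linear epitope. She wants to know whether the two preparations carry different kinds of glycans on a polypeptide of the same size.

Question 1. What should she expect in each lane?

Both PNGase F lanes will be blank. It is tempting to predict a strong, sharp band at 35 kDa because AP33 needs no glycan to bind, but it does not detect this protein on a reducing blot after that digestion. Untreated E2 will appear near 65 kDa. EndoH-treated E2 will also be visible, as a faster-running smear for the 293T knockout material and a barely shifted band for the 293-F material.

Question 2. Would those PNGase F lanes mean that the protein had been destroyed?

No. The digested protein remains visible on a Coomassie-stained gel. PNGase F changes each glycosylated asparagine into aspartate, and one such site, Asn-417, sits next to the residues that AP33 contacts. EndoH leaves the asparagine intact with one sugar attached. Damage to the epitope is therefore a plausible explanation, but it is unproven, and the deglycosylated protein might instead transfer poorly.

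Question 3. How should she run the experiment to get her answer?

First, she should add a mock digest of each preparation, incubated in the same way without enzyme.

Second, and most importantly, she should run the untreated, mock and PNGase F samples on a gel for Coomassie staining and look for the move from about 65 to 35 kDa. PNGase F also runs near 35 kDa, so she needs a lane with the same amount of enzyme alone to see how much of the band it contributes.

Third, she should transfer duplicate sets of those samples from an unstained gel, probing one with AP33 and the other with anti-His. A digested band seen only with anti-His means that AP33 recognition has failed. If neither probe finds it, she should examine transfer.

She should then compare glycan types using the EndoH lanes of the AP33 blot, and compare polypeptide sizes using the stained gel and any anti-His bands.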